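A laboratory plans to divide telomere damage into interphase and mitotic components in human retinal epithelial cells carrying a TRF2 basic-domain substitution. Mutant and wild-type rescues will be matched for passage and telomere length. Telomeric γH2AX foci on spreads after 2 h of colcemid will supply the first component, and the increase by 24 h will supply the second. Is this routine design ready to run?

Eroded telomeres are a familiar source of misleading foci, but matching the lines for length deals with that.

Consider instead the use of an early sample as a baseline. Subtraction separates two processes only if the second has not begun when the baseline is taken. When the experimental variable can advance its onset, part of the second process is booked to the first and then deducted from its own total. One error thus distorts both answers.

The second process here is mitotic deprotection, which normally needs about four hours of arrest. In fibroblasts, changing a single TRF2 residue can apparently bring it forward into the 2 h sample. Whether this allele does so in epithelial cells is unknown. If it does, the design will exaggerate interphase damage and underestimate mitotic damage, possibly by the whole 2 h excess.

The plan needs an interphase measurement that does not depend on the lag. For every line, score 45 untreated nuclei, 15 metaphases at 2 h and 30 at 24 h, in three biological replicates. Verify that knockdown alone raises nuclear foci above control and that wild-type rescue suppresses them. Then calculate mutant minus wild-type rescue within each assay.

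An excess only at 24 h leaves the planned subtraction reasonable. An excess in nuclei means that some early foci may be inherited. A 2 h excess with normal nuclei indicates accelerated mitotic deprotection, and the subtraction then captures only its later accumulation.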